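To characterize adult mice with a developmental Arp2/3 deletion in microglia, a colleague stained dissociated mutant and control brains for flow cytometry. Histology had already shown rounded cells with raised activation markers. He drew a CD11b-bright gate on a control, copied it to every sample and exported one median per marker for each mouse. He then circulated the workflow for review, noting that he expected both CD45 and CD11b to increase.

The copied gate needs to change before these medians are interpreted. Microglia with this deletion can look reactive yet remain CD45-low, with some keeping high CD11b and others losing much of it. His gate would retain the cells most like controls and could make the mutants seem nearly normal. Widening it is insufficient if he still reports one median, which would obscure the two populations.

He should return to live, single CD45-positive events, exclude CD3, CD19, Ly6C and Ly6G, and plot CD11b without a cutoff. A fluorescence-minus-one sample will show where background lies. P2RY12 and TMEM119 are unsafe replacements because they can decrease as well. Wherever the CD45-low band divides, he should gate both parts and tabulate low/(low + high) by mouse, with both intensities for each part. Any CD45 increase must come from those measurements.

Because the split has not been established across models, he should also verify CD11b loss in tissue. Cells there should be chosen by IBA1 validated against PU.1, or by parenchymal PU.1 itself.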